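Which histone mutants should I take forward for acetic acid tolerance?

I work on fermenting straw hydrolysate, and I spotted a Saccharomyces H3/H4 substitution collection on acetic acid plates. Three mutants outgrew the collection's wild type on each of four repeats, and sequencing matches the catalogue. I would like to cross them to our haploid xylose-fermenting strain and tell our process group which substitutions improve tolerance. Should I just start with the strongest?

Treat all three as leads, and remake them before choosing. Your four repeats sampled the same stocks, so anything else those stocks carry was repeated too. Sequencing the histone gene reveals neither mutations elsewhere nor a change in ploidy. Even your strongest effect could disappear in a fresh strain, or the new strain could grow badly without any acid.

1. Before any stock goes into a cross, compare its DNA content with haploid and diploid standards by flow cytometry. Library strains can become diploid and go on mating normally. If you have no cytometer, dissect a pilot cross to wild type beside a control cross. Heavy spore death across all genotypes suggests a ploidy problem, and that stock should be replaced.
2. Take a fresh haploid in which a different marker replaces one H3-H4 locus while the other remains intact. Transform in each marked mutant cassette.
3. Select for the cassette's marker and keep colonies that have lost the old one. Verify them by flanking PCR and sequencing.
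4. Cross in the deletion of the remaining H3-H4 locus, along with the xylose traits you need.
5. Put a wild-type cassette through the same steps to make your control. Check everything for ploidy and freeze it straight away.
6. Spot several independent isolates per allele on plates with and without acetic acid. Recommend a substitution when tolerance reappears in them and follows the allele through a cross.

For an early look, you can introduce the mutant plasmid into a haploid deleted for both H3-H4 loci and then remove its covering wild-type plasmid. Don't discard a candidate on that test alone, since extra plasmid copies can change the phenotype.

The evidence for this problem comes from a few selected mutants, so I can't give you odds. All three of yours may hold up. For now, tell the process group that three library strains tolerate the acid.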